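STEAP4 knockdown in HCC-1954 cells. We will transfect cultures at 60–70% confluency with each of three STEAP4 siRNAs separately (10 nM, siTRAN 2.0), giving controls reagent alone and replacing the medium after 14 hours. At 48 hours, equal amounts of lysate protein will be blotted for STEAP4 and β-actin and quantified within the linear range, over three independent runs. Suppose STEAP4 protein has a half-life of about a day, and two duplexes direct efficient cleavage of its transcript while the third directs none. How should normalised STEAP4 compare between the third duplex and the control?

The scale of real silencing sets the benchmark. With a one-day half-life, stopping synthesis immediately would leave 25% of the protein at 48 hours. Allowing several hours for uptake and transcript loss, plus some untransfected cells, the active duplexes should leave roughly 30 to 50%, with growth diluting it somewhat further. Changing the medium at 14 hours does not end the effect, because loaded silencing complexes persist for days. The third duplex causes no cleavage, so synthesis and turnover should remain in balance.

The reagent-only control contains no RNA, which raises the possibility that any duplex might lower STEAP4 through stress. To mimic silencing, that would have to cut STEAP4 synthesis by well over half for most of the experiment, and do so relative to β-actin. A standard siRNA of about 21 base pairs is shorter than the roughly 30 needed for efficient PKR activation, and 10 nM is a modest dose, unlikely to provoke strong innate signalling or seriously saturate Argonaute. Reagent toxicity is largely shared with the control, while equal protein loading compensates for cell loss. Any such effect is probably small.

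The third duplex could also repress translation without cleavage, or affect a STEAP4 regulator through its seed sequence. Both depend on the particular sequence and are usually modest. Even a 20% fall in synthesis would lower the protein by only about 15% at 48 hours, which is comparable to ordinary blot variation.

Normalised STEAP4 with the third duplex should therefore be about the same as in the reagent-only control, a ratio near 1.0 with rough scatter of 10 to 20%, and clearly above the levels with the two active duplexes. That outcome would itself show that introducing a duplex is not enough to lower STEAP4 under these conditions.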